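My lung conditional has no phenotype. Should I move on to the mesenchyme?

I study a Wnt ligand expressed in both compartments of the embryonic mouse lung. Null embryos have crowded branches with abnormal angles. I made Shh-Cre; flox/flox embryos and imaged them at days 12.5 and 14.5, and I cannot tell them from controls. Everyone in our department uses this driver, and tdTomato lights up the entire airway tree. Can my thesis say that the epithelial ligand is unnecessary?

Not on this evidence. Even a popular early driver can leave a phenotype hidden that shows up with a later one. Your ligand's locus may recombine less readily than tdTomato, and undeleted cells can signal to their neighbors.

Start with sorted epithelium or an in situ probe inside the floxed exon during branching. Deleting a fraction p of alleles makes between max(0, 2p − 1) and p of cells null, so 80% deletion leaves 20–40% with a working copy. Try flox/null if yours falls short.

Then use a second driver, such as Sox9-Cre, with Cre-only controls. Measure angles and normalized spacing of identified branches at several stages, especially later generations, and give the fraction of embryos affected. If the lines disagree, compare efficiency and domain, since Sox9 is also expressed in cartilage precursors. People get mixed results and neither line is always better, so test them with your allele.

Your thesis can currently say: "No branching defect was detected in Shh-Cre; flox/flox lungs at days 12.5 and 14.5. Because deletion may be incomplete, this does not exclude an epithelial requirement."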